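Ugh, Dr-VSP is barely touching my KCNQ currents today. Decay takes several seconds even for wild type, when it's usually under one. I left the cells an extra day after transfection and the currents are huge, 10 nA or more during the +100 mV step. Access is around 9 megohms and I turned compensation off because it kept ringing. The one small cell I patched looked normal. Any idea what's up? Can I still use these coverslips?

That's almost certainly series resistance error. Passing 10 nA through 9 megohms drops 90 mV, so the membrane starts near +10 mV, where Dr-VSP is barely active. Your normal small cell fits, and the coverslips should be usable.

1. Pick small, dimmer cells, ideally with 1 to 2 nA at +100 mV.
2. Use 1.5 to 2.5 megohm pipettes and aim for access below 5 megohms.
3. Turn compensation back on. Lower the bath, redo the fast and slow capacitance cancellation, lengthen the lag, and creep up to 70 to 80 percent. With 2 nA, 4 megohms and 75 percent, the error is only 2 mV.
4. If every cell is huge, replace much of the pipette potassium with NMDG, or partially block with external TEA if your subtype is sensitive. Run controls in the same solutions.

Subsecond decay in a couple of well-clamped wild-type cells will confirm it. If they stay slow with less than 5 to 10 mV of error, suspect low VSP expression and retransfect.

Discard the kinetics from today's big cells, because the voltage changed as the current decayed and you can't reliably correct that offline. Next time you need the extra day, cut the channel DNA three- to fivefold and keep the VSP amount the same.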